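Omitting ingredients one at a time is meant to establish what each does in an enzyme reaction. A truncated HUWE1 ligase, for instance, makes ubiquitin chains only when given an E2 carrier protein. Yet even an E2 incapable of carrying ubiquitin can suffice. Nobody knows how its presence helps.

Embryologists graft cells lacking a gene's product into jellyfish to test whether that gene aligns surrounding tissue. Yet even control cells can redirect the tissue if they integrate badly, probably through strain or adhesion. In each case, simply being there mimics a particular function.

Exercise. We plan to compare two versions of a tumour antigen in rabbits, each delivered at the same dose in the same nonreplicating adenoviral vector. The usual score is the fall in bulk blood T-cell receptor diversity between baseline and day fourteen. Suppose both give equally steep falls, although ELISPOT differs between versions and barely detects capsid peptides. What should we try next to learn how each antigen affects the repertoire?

Solution. Both scores compare an entire inoculation with its absence, and so include whatever follows from the material merely being present. The baseline resembles the reaction without E2, and the particles resemble the graft, though the cases share only their logic. A large common response could swamp a real difference, leaving us to call both antigens equally powerful. Unlike bad grafts, affected animals cannot be picked out and set aside, because all receive particles.

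In mice, empty lentiviral vector can produce about the same tenfold diversity loss as vaccine, probably through responses that peptide ELISPOT misses. This rests on little evidence, and needs checking in rabbits with adenovirus.

Repeat with an empty-vector arm matched for production, dose, route and schedule. Sequence all arms before and after injection, downsample equally, and compare individual log diversity changes. If the preparation is responsible, the new arm should fall steeply too. Then judge each antigen against that arm by V/J usage and the combined frequency of clones above 1%, which may resolve what diversity cannot.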